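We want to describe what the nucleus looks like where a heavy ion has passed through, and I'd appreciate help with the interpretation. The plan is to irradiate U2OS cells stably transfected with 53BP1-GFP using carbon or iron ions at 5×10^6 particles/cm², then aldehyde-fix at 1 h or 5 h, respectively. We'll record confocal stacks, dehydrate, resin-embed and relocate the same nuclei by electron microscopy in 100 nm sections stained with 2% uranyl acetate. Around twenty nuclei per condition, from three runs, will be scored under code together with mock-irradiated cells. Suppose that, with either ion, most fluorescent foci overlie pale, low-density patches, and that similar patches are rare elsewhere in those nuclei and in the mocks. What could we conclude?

Your contrast comes from uranyl acetate, which binds DNA, RNA and protein, so a pale patch means less stainable material in that part of the section. That suits a descriptive aim, although saying which component has thinned would take a selective stain.

The patches also sit exactly where tagged 53BP1 accumulates, so could the extra protein be making them? It would have to clear a sizeable volume that normal amounts leave undisturbed. However, endogenous 53BP1 already gathers in large domains around ion damage, and the tagged protein is recruited by the same damage-dependent histone marks, which largely set the domain's extent. Expression high enough to form pale bodies independently should also produce them in the mocks or elsewhere in the nucleus, where they are rare. Extra protein could influence patch size, but it is an unlikely origin for the whole pattern in a stable line with ordinary-looking foci.

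With coded scoring across three runs, you can conclude that, in these cells, most 53BP1-marked damage sites coincide with local regions of reduced electron density, present 1 h after carbon and 5 h after iron. Their rarity elsewhere and in identically processed mocks argues against chance overlap or a general embedding artefact. Describe them as damage-associated low-density areas, consistent with local reorganisation of nuclear material, and report the two conditions as separate observations, since ion and fixation time change together.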